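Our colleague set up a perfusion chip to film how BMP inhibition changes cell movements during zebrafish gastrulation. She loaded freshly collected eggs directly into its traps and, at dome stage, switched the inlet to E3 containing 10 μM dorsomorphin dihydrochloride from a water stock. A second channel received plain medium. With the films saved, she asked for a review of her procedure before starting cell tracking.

Perfusion refreshes the bath, but her embryos remained inside their chorions, where this treatment reportedly dorsalizes much less. The films could therefore understate BMP's role. She should repeat with both groups dechorionated at about 3 hours, using 0.5 mg/mL pronase until chorions start collapsing, followed by three E3 washes. The embryos should stay submerged in agarose-lined traps and receive the same dose at dome. Since only one laboratory's unquantified observation supports this, running intact and dechorionated siblings, each with drug or water, would show whether it matters on her chip.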